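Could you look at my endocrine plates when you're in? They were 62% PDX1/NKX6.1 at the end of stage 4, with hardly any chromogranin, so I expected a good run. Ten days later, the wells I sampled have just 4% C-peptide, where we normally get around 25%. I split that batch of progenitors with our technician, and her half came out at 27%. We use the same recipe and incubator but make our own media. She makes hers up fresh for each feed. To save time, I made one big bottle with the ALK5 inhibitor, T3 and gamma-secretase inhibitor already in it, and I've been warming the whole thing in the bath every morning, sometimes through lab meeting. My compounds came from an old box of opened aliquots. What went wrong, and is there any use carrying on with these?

I can't see the plates myself, but your medium is almost certainly the problem, since the same progenitors gave your technician 27%. My first suspect is repeated warming degrading the supplements, closely followed by the old aliquots. A missed ingredient or dilution error comes third, and would affect every feed from one bottle, so compare your calculations and stock concentrations with hers.

Stain a well for chromogranin, NKX6.1 and C-peptide today. Plenty of NKX6.1 with little chromogranin means they stalled as progenitors, and another week in fresh induction medium is worth trying, though expect partial recovery at best. If NKX6.1 has gone, or they're mostly endocrine already but C-peptide negative, start again. Either way, use her cells for real experiments, because rescued ones won't be comparable.

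To separate the causes, give spare or new progenitors fresh medium with her compounds, fresh medium with yours, or your old bottle. If only the bottle fails, blame its preparation or warming. If both of yours fail, suspect the aliquots. If cells are scarce, just replace both.

You can still save time by keeping a big bottle of base medium at 4°C. Warm only that day's volume for about ten minutes, then add the compounds just before feeding, from single-use aliquots stored frozen and away from light.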